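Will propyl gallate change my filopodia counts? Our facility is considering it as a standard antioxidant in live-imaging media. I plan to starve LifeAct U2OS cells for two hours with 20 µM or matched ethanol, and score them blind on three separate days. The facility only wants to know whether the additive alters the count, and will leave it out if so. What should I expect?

Best answer: This resembles a risky kind of experiment, in which an antioxidant is assumed to eliminate oxidants but may trade one for a more active one. In starved U2OS cells, propyl gallate probably turns superoxide into H₂O₂, which promotes filopodia. Anyone asking whether oxidants mediate the response could be misled, and would need catalase and added peroxide to find out.

That error requires an inference about mechanism, though, and you're making none. Any extra peroxide is part of the net effect that your facility wants measured. Expect more filopodia with the additive, run your two groups as planned, and report the size of the difference.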